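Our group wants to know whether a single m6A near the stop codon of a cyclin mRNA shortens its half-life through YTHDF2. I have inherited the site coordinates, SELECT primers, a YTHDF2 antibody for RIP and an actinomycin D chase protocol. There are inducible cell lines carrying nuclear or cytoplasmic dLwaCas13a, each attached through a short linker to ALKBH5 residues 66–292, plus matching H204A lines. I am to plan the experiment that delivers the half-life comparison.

An unchanged half-life will tell me nothing unless the mark has actually come off, so guide placement comes first. I could be tempted to keep the guide clear of the site, leaving room for both enzyme and reader. But this editor appears to need a spacer lying across the methylated base. A neighbouring guide could leave the mark intact and lead me to dismiss a functional site.

I will make spacers complementary to two or three unique 28-nt windows containing the adenosine, starting with −14 to +13. I need the cytoplasmic line, because nuclear editing can remove methylation without raising abundance. After about 24 hours of induction, I will choose the guide giving the largest rise in normalised SELECT product. Removal will be partial, so any stabilisation may be modest.

Only then will I run the chase and RIP, including a non-targeting guide and my chosen guide in the H204A line. A guide on the site could itself obstruct YTHDF2. I can credit demethylation only with the stabilisation, and the loss of input-normalised RIP signal, beyond what H204A produces.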